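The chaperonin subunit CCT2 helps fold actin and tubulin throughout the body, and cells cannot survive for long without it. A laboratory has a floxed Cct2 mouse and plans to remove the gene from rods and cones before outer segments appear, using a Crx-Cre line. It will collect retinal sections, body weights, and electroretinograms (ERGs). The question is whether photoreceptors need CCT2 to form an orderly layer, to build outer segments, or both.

A tissue is directly harmed when it both recombines the allele and needs the gene. Since nearly every tissue needs CCT2, the driver determines where damage begins:

Observed phenotype = effects of photoreceptor deletion + effects of deletion elsewhere + their interaction.

Cre-negative controls lack all three terms, so comparing against them cannot isolate the first. We must shrink the other two by design.

The 12-kb promoter Crx-Cre also recombines in the retinal pigment epithelium (RPE) and parts of the brain. With an essential target, it can produce retinal whorls, stunting, malocclusion, and early death. The 219-kb BAC-Crx-Cre has no detectable RPE activity and can leave layering and growth intact even when outer segments fail. Either outcome ruins the ERG, so recordings cannot distinguish them. The procedure follows from this.

1. Obtain BAC-Crx-Cre and confirm the construct with the supplier. This choice can reverse the answer about layering.
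2. Map recombination with a tdTomato reporter. Require labeled photoreceptors and unlabeled RPE, and inspect bipolar cells, which also express Crx.
3. Mate Cre-positive flox/+ mice with flox/flox mice. For unlinked loci, 1/2 × 1/2 = 1/4 of pups are knockouts, and another quarter are Cre-negative flox/flox controls.
4. Stain sections for CCT2. A whole-retina blot sums all layers, so inner retinal protein can hide the loss.
5. At postnatal day 9 (P9), score layering by histology, and examine basal bodies, connecting cilia, and nascent discs by electron microscopy.
6. Record ERGs near P15 and repeat histology near P17, because later cell loss makes failed development indistinguishable from degeneration.

Whorls, poor growth, or abnormal teeth should prompt a search for deletion outside the neural retina. Evidence for the driver difference is limited to one gene pair, and Cre timing or efficiency could contribute alongside RPE deletion, so stain the knockouts' RPE as well.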